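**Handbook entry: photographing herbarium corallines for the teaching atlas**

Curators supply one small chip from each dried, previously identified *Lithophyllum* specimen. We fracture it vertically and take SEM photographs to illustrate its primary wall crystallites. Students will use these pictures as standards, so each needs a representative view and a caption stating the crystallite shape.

1. Photograph walls between filaments of the basal hypothallus, because rhomboidal plates are most regular in hypothallial tissue.
2. If the chip lacks its base, use secondary hypothallus overgrowing an old conceptacle, since it also shows clear plates.
3. Avoid defining shape from perithallus or, usually, epithallus. Their irregular grains could teach students the wrong type.
4. Name the tissue in the caption so that comparisons match.
5. Check the contrast between tissues in a sequenced voucher before publishing, because support is limited and other labs' findings are inconsistent.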